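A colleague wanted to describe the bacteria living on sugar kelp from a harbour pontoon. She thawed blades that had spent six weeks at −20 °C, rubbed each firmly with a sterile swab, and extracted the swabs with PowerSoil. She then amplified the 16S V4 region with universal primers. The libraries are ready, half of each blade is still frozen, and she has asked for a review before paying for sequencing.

Libraries like these come from everything a swab removes, including the contents of torn kelp cells. Universal primers amplify chloroplast 16S too, and bead-beating can increase the carryover, so many of her reads may be kelp.

I would wash the spare tissue, which works even after freezing. She should cut 1.5–5 g into similar pieces, avoiding holdfasts and growth zones, and cover them with sterile phosphate-buffered saline containing 1% BFR Peroxyvir, a detergent–enzyme biofilm remover. After two hours of shaking at 25 °C and 180 rpm, a 15-minute spin at 300 × g removes debris. Spinning the supernatant at 10,000 × g for 10 minutes at 4 °C then collects the bacteria.

For that pellet, I would try the bead-free QIAamp Fast DNA Stool kit. Its yield may be tiny, but with alginate-rich kelp, removing PCR inhibitors matters more.

Evidence covers few species, so she should first sequence triplicates from both approaches with reagent blanks, comparing chloroplast fraction, bacterial read count and taxa shared among replicates.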